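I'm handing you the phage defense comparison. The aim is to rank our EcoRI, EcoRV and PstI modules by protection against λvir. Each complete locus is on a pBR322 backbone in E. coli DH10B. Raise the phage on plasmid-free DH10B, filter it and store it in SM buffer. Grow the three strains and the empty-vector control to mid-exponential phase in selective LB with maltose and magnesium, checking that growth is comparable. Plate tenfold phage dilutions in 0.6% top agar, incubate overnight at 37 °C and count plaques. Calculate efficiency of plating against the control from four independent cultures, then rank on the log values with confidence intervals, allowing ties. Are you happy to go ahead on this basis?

For plating efficiency to measure restriction, we need phage DNA that carries the recognition sites, arrives unprotected and meets a host that otherwise supports plaques. Lambda has five EcoRI sites and roughly twenty to thirty each for EcoRV and PstI, so all three modules have targets. The unequal counts may influence the order, but they are part of protection against λvir, which is what we are ranking.

Could the stock already be protected? Plasmid-free DH10B has none of the three matching methyltransferases, and its Dam and Dcm methylation should not block these enzymes. It also lacks EcoKI restriction and the main systems that attack foreign methylation, so the host should neither restrict the phage nor object to the modules. Lambda's Ral function acts on type I systems, whereas ours are type II.

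Next we have the host's recA mutation, which would matter for a phage lacking red and gam. Ordinary λvir retains both and should plate well, with maltose and magnesium supporting adsorption. Expression may differ between loci, but we are comparing complete modules on a shared backbone, and the growth check covers any serious burden.

Finally, a phage that escapes cutting becomes methylated, and its progeny spread freely on that lawn. That could obscure protection in a liquid growth curve, but here it is what turns each escape into a countable plaque. The tenfold series should span the likely efficiencies, and allowing ties keeps us from forcing an order on modules that perform alike.

Yes, I am happy to go ahead as planned. This phage and host have the properties the assay depends on, and I am confident that the risk of a misleading ranking of these three constructs against λvir is low.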